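Efflux assays measure how quickly a preloaded drug leaves cells. With the transporter OCT1, a second substrate added outside is expected to hasten export, but can slow it, possibly by entering and occupying the transporter's inner face.

Mixed-peptide assays detect several antibodies in one well. At a fixed peptide total, however, weak responses can disappear, probably because each peptide becomes too sparse for antibodies to hold with both arms. In each case, newcomers seem to consume limited capacity.

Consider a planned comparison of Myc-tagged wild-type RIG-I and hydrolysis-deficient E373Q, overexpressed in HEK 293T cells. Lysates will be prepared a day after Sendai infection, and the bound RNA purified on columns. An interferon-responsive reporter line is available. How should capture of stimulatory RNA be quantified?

RIG-I supplies the capacity, like the transporter or well. Host RNA is the newcomer, probably retained in place of viral RNA when hydrolysis fails. Assuming constant viral capture therefore overestimates the mutant. Because this competitor cannot be left out, the assay must accommodate a large loss.

Expect mutant RNA near background, although its threefold yield suggests only threefold dilution. Transfect 250 ng per well of a 24-well plate, with control pulldowns and a wild-type dilution series. Multiply relative activity per mass by relative yield per recovered protein; dilution alone gives one. If the mutant were undetectable, with a detection limit of 0.05 and a yield ratio of three, report recovered activity as below 0.15 of wild type.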